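Scavenger cells in the worm C. elegans glow as they take up a tagged peptide released by neurons. Stimulating a few of those neurons can dim them without brightening the scavengers, probably because the remaining neurons keep secreting and the cargo is continually broken down.

On a protein blot, one antibody may recognise both the one-phosphate and two-phosphate forms of its target. A drug that converts the second into the first can then seem ineffective. Each readout adds up sources that behave differently, and so understates the change in any one.

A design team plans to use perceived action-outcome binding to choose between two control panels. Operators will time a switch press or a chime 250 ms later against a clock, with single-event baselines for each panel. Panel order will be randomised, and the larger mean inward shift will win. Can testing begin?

The winning score is another aggregate, in which a drastic change on a few trials would appear mild and widespread.

| Role | Worm | Blot | Panel test |
|---|---|---|---|
| Total | Scavenger glow | Band | Mean report |
| Sharply changed part | Stimulated neurons | Two-phosphate form | Wrong-event reports |
| What obscures it | Probably other neurons | Rising one-phosphate form | Correct-event reports |

In the first two cases a real effect is missed, whereas here the remnant is mistaken for something else. Each mean moves by about the confusion rate times the delay. Rates of 2% and 6% give 5 and 15 ms, so the more confusing panel could win.

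The analysis must change first, because subtracting baselines leaves binding and misreporting indistinguishable. For every operator and panel, fit the untrimmed reports as a mixture of the two baseline distributions. Use AIC to compare that fit with no-change and causal-inference models. Report each panel's estimated confusion rate, and plan to check whether the ranking survives without the operators best described by misreporting.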